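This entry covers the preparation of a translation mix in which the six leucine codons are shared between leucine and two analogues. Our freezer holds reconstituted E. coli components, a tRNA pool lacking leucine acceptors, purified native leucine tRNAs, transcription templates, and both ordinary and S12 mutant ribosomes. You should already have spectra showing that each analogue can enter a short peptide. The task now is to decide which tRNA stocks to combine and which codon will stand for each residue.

The product at any codon reflects the relative strength of all tRNAs competing for it. A mismatched native tRNA can beat a correctly paired transcript, probably because modifications help it engage EF-Tu and the ribosome.

1. Prepare every leucine isoacceptor as a transcript. This is the key choice. Replacing only those with modified wobble uridines leaves strong native neighbours free to invade the replacements' codons.
2. Use the hyperaccurate S12 ribosomes, since transcripts can also misread on ordinary ones. They reject third-position G:A (anticodon base first) but tolerate C:A and expanded reading by uridine 5-oxyacetic acid, so they cannot substitute for step 1.
3. Charge each tRNA separately with a different leucine isotopologue. Mass then identifies the reader without changing the chemistry.
4. Derivatize a sample of the pool, digest it with nuclease P1 and confirm equal charged species by mass spectrometry. Unequal inputs would distort the comparison.
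5. Translate one reporter per codon for 30 minutes at 37 °C with about 5 µM of each tRNA. Omit free leucine and leucyl-tRNA synthetase to prevent recharging.
6. Subtract natural isotope overlap for peptides within four daltons, because lighter products inflate heavier peaks. Calculate each share as corrected intensity divided by the sum for all competitors.
7. Give codons to their dominant readers, expecting about three quarters or more for a good assignment. Inspect A-ending codons closely, and remember that unmodified wobble uridine can take a poorly defended G-ending codon.
8. Check the product mass from a template combining the codons, to confirm that they work together.
9. Repeat that check with the analogues, which may upset the balance. Start near 10–15 µM per tRNA and raise losers toward 30 µM. Yield may drop to about a quarter of normal.

Support is limited to leucine and valine in vitro, and some codons stay shared. Measure each new mixture or ratio.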